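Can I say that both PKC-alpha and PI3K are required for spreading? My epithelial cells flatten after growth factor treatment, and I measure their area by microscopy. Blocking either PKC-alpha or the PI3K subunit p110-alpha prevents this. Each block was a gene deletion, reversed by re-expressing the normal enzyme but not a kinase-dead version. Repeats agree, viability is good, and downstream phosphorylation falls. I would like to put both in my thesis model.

Yes, draw both as required in these cells. Two apparent kinase requirements become suspect when they rest on drugs with a common off-target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels, which repeats, viability and phosphorylation controls would miss. That situation calls for unrelated inhibitors, activators and direct channel blockers.

Your blocks were deletions rescued by active enzyme, so there is no shared drug target to explain them away. Report the cell areas with the rescue data and go ahead with your model.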